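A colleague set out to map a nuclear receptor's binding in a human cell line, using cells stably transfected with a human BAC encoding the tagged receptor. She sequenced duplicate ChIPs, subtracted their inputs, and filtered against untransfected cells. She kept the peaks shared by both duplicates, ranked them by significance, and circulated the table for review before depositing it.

The table needs another filter. BAC reads align to the region the clone came from, where increased copy number can inflate background differences into peaks. Untransfected cells cannot reproduce that effect, and both duplicates will share it. She should look up the clone's boundaries, inspect them for a pile-up, and by default pull every call between them, even the top-ranked ones. After deriving the receptor's motif from what remains, she can reinstate individual peaks with independent backing, such as a strong, locally uncommon match at the summit. The others should be deposited as unresolved.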